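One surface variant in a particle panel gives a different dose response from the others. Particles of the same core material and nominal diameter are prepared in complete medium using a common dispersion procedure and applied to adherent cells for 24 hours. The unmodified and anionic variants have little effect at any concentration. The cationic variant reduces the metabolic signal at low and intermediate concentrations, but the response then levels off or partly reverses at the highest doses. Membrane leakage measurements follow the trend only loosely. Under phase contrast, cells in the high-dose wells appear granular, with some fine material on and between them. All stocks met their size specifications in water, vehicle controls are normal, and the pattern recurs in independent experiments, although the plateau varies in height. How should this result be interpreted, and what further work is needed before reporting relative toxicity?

The cationic variant is probably the most toxic, but the plateau should not be read as recovery or a true maximum effect. The likeliest explanation is that deposited particles interfere with the readout at high doses, with aggregation in medium also changing the dose the cells receive. The visible material and variable plateau fit both, and size in water says little about behaviour in serum.

Test interference first, since it takes one plate. Run the full concentration series without cells, with and without assay reagent, to reveal scattering or dye conversion. Also add particles to untreated cells just before reading, and to a cell lysate for the leakage assay, because particles can adsorb or inhibit LDH. If the signal is optical, centrifuge and read the supernatant in a fresh plate. In parallel, count live and dead cells by imaging. If survival keeps falling while the metabolic signal flattens, the plateau is an assay artefact.

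If the counts plateau too, aggregation becomes the leading explanation. Measure size for all variants in complete medium at low, middle and high doses at 0, 4 and 24 hours, alongside a medium blank, and check zeta potential. Rising particle to protein ratios can produce aggregates that settle faster but expose less reactive surface. Sediment in cell-free wells distinguishes these from cell debris.

If the common procedure includes sonication, size a freshly vortexed aliquot beside a sonicated one before blaming the medium. Sonication in medium with serum can aggregate aminated polystyrene at settings that suit plain and carboxylated beads, though other materials may differ. If only the sonicated aliquot aggregates, omit that step for that variant and repeat the dose response, since a fair comparison needs matched dispersions even if the treatments differ. Otherwise, try predispersing in water and standardising the mixing order and delay before dosing. Albumin precoating is a fallback, but it changes the surface and must be applied across the panel.

If the dispersion is stable and the assays are clean, consider saturated uptake. Granularity is consistent with particle-loaded or swollen lysosomes, which a lysosomal stain and an uptake measurement would help establish.

Report relative toxicity from three independent experiments using two validated readouts, over the range where dispersion is reproducible. Avoid fitting an IC50 through the reversal, and describe the other variants as having little effect up to the highest tested dose, noting that they may deposit less.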